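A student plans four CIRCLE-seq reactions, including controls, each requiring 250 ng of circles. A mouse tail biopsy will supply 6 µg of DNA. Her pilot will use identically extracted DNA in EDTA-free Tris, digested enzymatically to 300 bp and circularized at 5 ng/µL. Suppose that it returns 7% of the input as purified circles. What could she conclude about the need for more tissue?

Model answer: Declaring a sample too small on the strength of a low recovery can be premature, because much of the loss may come from one exchangeable step. In CIRCLE-seq that step can be sonication, which may leave poorly ligating ends. Replacing it with enzymatic fragmentation can make an apparently inadequate biopsy sufficient.

For that rescue to be available, however, the estimate must come from sonicated DNA. Hers comes from enzymatic fragmentation, in a suitable buffer and on matching material, so the ordinary calculation stands.

Four reactions require 1,000 ng of circles, and 1,000 ng divided by 0.07 is about 14.3 µg. Her 6 µg would provide only 420 ng. She can conclude that she needs more tissue, enough for roughly another 9 µg of DNA, and should prepare it just as in the pilot.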